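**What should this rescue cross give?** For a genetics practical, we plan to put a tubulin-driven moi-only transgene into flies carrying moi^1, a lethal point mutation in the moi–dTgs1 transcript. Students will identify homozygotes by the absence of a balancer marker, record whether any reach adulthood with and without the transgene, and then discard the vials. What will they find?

**Best answer.** With two proteins on one message, the mutation can cost more than its name suggests. Compare the polymerase loop deletion that also removes a DNA-contacting hinge, making the whole loop look essential. Indeed, moi^1 lowers dTgs1 by around half, and moi-only rescue leaves that shortage, so these flies would make a misleading standard of health.

But your students are asking only whether moi restores survival, and the remaining dTgs1 is enough for that. Expect homozygous adults with the transgene and none without. Some will have unexpanded wings, and they count as survivors all the same. Run the cross as planned, with the moi-only construct.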